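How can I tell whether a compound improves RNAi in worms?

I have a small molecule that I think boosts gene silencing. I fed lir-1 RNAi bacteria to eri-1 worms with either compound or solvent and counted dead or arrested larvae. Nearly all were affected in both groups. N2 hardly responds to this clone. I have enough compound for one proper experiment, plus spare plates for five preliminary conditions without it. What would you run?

**Best answer**

Spend those five conditions on 100%, 85%, 75%, 67% and 50% lir-1 bacteria, with empty-vector bacteria making up the rest. Staying in that upper half is the main thing.

Seeing nearly every larva affected makes it tempting to dilute fourfold or tenfold. However, that score doesn't tell you how much dose you have to spare. Your N2 plates suggest a marginal clone, which may push eri-1 just beyond the knockdown needed for the phenotype. If so, losing a third of the dose could leave almost everyone healthy. At a quarter strength, even worms helped by your compound might look normal, and you would wrongly call it inactive.

Bring both cultures to the same optical density. For each milliliter of food, take 1,000, 850, 750, 670 or 500 µL of RNAi culture and top up with vector. Score eri-1 on these with solvent present.

Pick the most concentrated mix that affects about 5–20% of larvae. Don't chase a 50% response, since a low starting point leaves plenty of room for the rise you predict. If the response jumps past that range, try a mix in between or take the weaker one forward. Dilute beyond half only if most larvae are still affected there.

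Then run compound and solvent side by side, seeded from the same mix and held at the same moderate temperature. Give each treatment vector-only plates so that you can spot harm from the compound itself. If both groups end up near zero or near 100%, the dose needs adjusting before you conclude anything. Save some compound to confirm any increase with a second, inherently weak clone.

I'm extrapolating from limited evidence with another clone, so let your pilot decide where the window lies. For a clone that fully affected N2, I would use a wide series.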